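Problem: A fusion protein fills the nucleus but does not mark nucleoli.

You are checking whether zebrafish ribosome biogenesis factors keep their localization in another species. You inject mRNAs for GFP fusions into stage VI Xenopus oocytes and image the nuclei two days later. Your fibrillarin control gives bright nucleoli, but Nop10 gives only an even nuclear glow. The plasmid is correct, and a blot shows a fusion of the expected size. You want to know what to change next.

Likely cause: Oocyte nucleoli were built long before you injected, so a fusion accumulates only if it can join them. A true resident may fail, probably because its binding sites are filled by protein that rarely leaves. Even the frog's own Nop10 and dyskerin show no detectable accumulation when tagged, although their partners Gar1 and Nhp2 do. Extra mRNA is unlikely to free occupied sites.

Remedy: Try the same construct in embryos, whose dividing cells keep building new complexes, before changing the tag.

1. Inject 100–500 pg of full-length mRNA at the one- or two-cell stage. This is a general starting range, so titrate to the lowest clearly visible dose. Give sibling embryos tagged fibrillarin or Gar1 as a positive control.

2. Image about a day later, after gastrulation, when nucleoli have formed.

3. In parallel, inject oocytes with about 1 ng, wait one to three days, and isolate nuclei under oil. If nucleoplasmic glow hides the nucleoli, isolate additional nuclei in oocyte Ringer's solution and let soluble protein escape for 20 minutes.

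4. Using unwashed nuclei only, subtract background and divide nucleolar by nucleoplasmic intensity. A ratio near or below one means no enrichment.

5. Map targeting regions only where the full-length fusion accumulates. Mutate partner-binding sites separately from disordered regions, and make sure deletions spare those sites. Endogenous protein may mask a deletion's effect.

6. If a mutant loses enrichment, fuse its red-tagged version to an anti-GFP nanobody and coexpress GFP-fibrillarin. Recruitment shows that it can still enter the compartment.

Limits: The evidence for the oocyte failures is thin and qualitative, and slow exchange is an inference. Dyskerin does accumulate in embryos, but your pilot must decide for Nop10. The oocyte images alone cannot show that the fish protein lacks nucleolar targeting.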